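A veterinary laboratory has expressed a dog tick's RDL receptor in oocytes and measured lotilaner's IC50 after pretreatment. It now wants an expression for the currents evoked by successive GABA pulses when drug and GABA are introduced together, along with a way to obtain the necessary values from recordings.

A hasty model would rule out any current above control. It writes the relative response as R = 1 − b, where b is the blocked fraction. However slowly b grows, R cannot exceed one.

An allosteric drug might also leave a fraction p of receptors carrying extra relative current g. Summing the contributions gives R = 1 + gp − b, which exceeds one whenever gp > b. This is bookkeeping, not an established mechanism. On fly RDL, 100 nM lotilaner with 1 μM GABA gives peak R near 1.3 initially and 0.7 afterward.

Pretreatment misses the early gain, so use unexposed cells. Gain requires headroom, so use GABA at EC10 or below. Give five 30-second control pulses at one-minute intervals, then two to five co-applications. Because the effect can reverse, calculate R = test / last control separately for every peak and pulse end.

Check that fipronil inhibits immediately and that pure inactive enantiomer gives about 0.9 to 1.1. Whether tick receptors overshoot is unknown, and the first R tests it.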